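Seeing flies immobilised by both RNA interference and CRISPR in body cells, a hasty reader would declare the targeted gene necessary. Yet flies inheriting a complete loss of that gene can be normal. Many insults make flies ill, so the two methods possibly produce separate artifacts with the same appearance.

Agreement counts for little when something other than the intended cause could satisfy every test.

**Exercise**

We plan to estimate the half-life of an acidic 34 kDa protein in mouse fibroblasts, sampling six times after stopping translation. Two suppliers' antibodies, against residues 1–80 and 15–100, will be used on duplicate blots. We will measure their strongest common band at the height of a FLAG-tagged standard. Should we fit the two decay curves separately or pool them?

**Solution**

Both curves rely on recognition of nearly the same sequence, so one error could shape them both. A band at the expected height, like a sick fly, has several possible causes. The antibodies may even be reporting the very same off-target, making them less independent than the fly methods. If that protein is stable, two matching flat curves would make a short-lived target seem long-lived. Neither way of fitting would reveal this.

Identity must therefore come first. Overlapping antibodies can share a strong false band, and a tag can retard the standard enough to line up with it, leaving the real protein faint and lower down. Add a C-terminal antibody and an untagged reference. As the fly geneticist would, remove the gene: compare verified knockout and parental lysates at equal loading, checking every candidate with each antibody. Measure the band that disappears throughout and runs with the untagged protein. Fit its decay once per independent time course, treating the duplicate blots as technical repeats.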